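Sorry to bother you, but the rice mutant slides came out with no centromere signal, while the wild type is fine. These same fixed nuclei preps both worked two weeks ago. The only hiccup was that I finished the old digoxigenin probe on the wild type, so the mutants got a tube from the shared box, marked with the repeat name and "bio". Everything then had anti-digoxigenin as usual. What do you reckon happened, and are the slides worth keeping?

"Bio" almost certainly means biotin, which anti-digoxigenin won't recognise. Keep the slides, because the probe is probably hybridised and just needs detecting.

Soak off the coverslips and wash three times for 5 minutes in 4x SSC with 0.1% Tween, without letting the slides dry. Block in 3% BSA for 30 minutes, then apply fluorescent streptavidin at about 1:200 for 45 minutes at 37°C. Wash again and remount in DAPI. Try one slide first, keeping the rest dark at 4°C.

If it stays blank, ask the tube's owner what it contains, then denature again and rehybridise with fresh digoxigenin probe. Rescued slides are fine for counts and positions, but to compare brightness or size, rerun both genotypes with the same probe.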